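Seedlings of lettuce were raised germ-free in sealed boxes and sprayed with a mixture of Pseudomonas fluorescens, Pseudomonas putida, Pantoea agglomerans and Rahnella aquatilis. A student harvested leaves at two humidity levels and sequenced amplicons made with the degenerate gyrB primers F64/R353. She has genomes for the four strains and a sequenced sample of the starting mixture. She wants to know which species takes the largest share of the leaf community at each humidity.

Divide each species' gyrB reads by all assigned gyrB reads in the sample, and compare those proportions between humidities.

**1. When would that calculation mislead with these primers?**

It misleads in communities containing Firmicutes such as Leuconostoc or Carnobacterium. The primers amplify their parE paralogue as well, often more strongly than gyrB, so leaving it out cuts their counts severalfold. Reads from the two genes must then be added.

**2. Why is the ordinary calculation right for these leaves?**

The plants began germ-free and received only Proteobacteria, which give gyrB alone with this primer pair. Counting gyrB therefore discards no parE signal from any member, and pooling would change nothing.

**3. How should the student finish the analysis?**

She should trim the four gyrB references to the amplicon, assign her denoised reads and calculate proportions for each box. Comparing these with the sequenced starting mixture shows which species gained ground. The values are semiquantitative because species can amplify unequally, so a narrow lead should be confirmed by species-specific qPCR.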